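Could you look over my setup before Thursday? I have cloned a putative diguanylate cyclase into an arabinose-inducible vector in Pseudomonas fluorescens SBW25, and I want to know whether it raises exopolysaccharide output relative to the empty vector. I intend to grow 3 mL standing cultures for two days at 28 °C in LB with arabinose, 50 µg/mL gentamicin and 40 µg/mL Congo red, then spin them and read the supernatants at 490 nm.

Make one change first: leave gentamicin out of everything that contains Congo red. It can precipitate the dye, which your reading would mistake for polysaccharide binding. Your recipe has roughly 100 µM of a multiply charged antibiotic against 60 µM dye, in principle enough to pair with all of it. The actual loss has not been quantified, and a gentamicin blank may not lose the same amount as a culture.

1. Incubate and spin sterile dye medium with and without each additive. Your final medium should keep its absorbance and leave no red pellet.
2. Grow selective overnights, pellet them and resuspend in antibiotic-free LB.
3. Start both strains at OD600 0.05 in LB with arabinose and dye. Include dye-free cultures and uninoculated dye medium, all without gentamicin.
4. Break up the mats, spin for five minutes at 14,000 × g, and read against LB.
5. Calculate percent bound as 100 × [1 − (sample − dye-free culture)/uninoculated medium], adjusting for biomass if growth differs.

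Finally, compare endpoint colony counts on selective and plain agar. Plasmid loss would tend to understate your gene's effect, so harvest earlier or integrate the construct if loss is substantial or uneven.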